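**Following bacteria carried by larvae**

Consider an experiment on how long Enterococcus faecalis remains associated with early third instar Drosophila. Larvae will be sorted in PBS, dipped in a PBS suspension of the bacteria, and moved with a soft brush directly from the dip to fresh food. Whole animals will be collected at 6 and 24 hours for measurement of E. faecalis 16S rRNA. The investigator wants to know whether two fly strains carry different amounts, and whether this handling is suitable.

A hasty report would call a raised 16S signal an infection. Whole-larva extracts include bacteria on the cuticle and bacteria that have been swallowed, so the result here describes carriage, which is what the investigator wants to measure.

It would be equally hasty to borrow a change of medium from septic injury work, which begins with the same dip. In those experiments a needle pierces the body wall, and in PBS the gut and fat body can burst through the opening. Mineral oil is tried there as a possible way to preserve the animals. These larvae, however, pass directly from the dip to food on a brush. They have no wound through which tissue could escape, and aqueous buffer is the proper medium for rinsing, sorting and coating them.

The ordinary procedure therefore applies.

1. Collect both strains at the same developmental stage, rinse off adhering food in PBS, and sort them gently in a clean drop.
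2. Prepare one bacterial suspension in PBS and divide it between the strains, so that they meet the same density.
3. Dip each batch for the same brief interval. Dip control larvae of each strain in sterile PBS, using a separate brush, to establish the background signal.
4. Drain excess liquid in the same way for every batch, and place equal numbers of larvae in replicate vials of fresh food.
5. At 6 and 24 hours, collect equal pools from coated and control vials. Give every pool the same PBS rinse, because washing affects how many surface bacteria remain.
6. Extract RNA from the whole larvae, measure E. faecalis 16S rRNA, and normalize it to a stable host transcript.
7. Compare the strains at each time, taking their own backgrounds into account, and report any difference as a difference in carriage.

The proposed handling suits the question, so carry out the experiment in PBS as planned.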